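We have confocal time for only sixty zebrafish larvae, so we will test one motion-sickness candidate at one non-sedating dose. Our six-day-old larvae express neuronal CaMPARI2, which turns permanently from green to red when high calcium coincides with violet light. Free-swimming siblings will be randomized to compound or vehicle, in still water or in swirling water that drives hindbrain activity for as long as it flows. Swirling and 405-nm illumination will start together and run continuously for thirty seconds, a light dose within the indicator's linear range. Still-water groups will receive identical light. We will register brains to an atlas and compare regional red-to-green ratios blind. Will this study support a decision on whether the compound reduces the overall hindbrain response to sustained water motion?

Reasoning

Each red-to-green ratio will reflect calcium activity accumulated while the violet light was on, so we first need those thirty seconds to represent the response we care about. If the stimulus acted only at onset, as steady rotation does on the semicircular canals, much of the exposure would capture little. Here, though, swirling drives the hindbrain for as long as it flows, and light and flow coincide throughout. We will lose the time course, but an accumulated signal suits a question about the overall response.

Saturation could hide a reduction if both groups converted nearly all their indicator. Our light dose is within the linear range, so less calcium should yield less red. Taking a ratio largely cancels differences in expression, and permanent conversion means that later mounting and imaging will not overwrite the record.

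Violet light is itself a stimulus, and the compound might also alter resting activity. The still-water groups receive identical light, however, so we can compare the increase from still to swirling under compound with the same increase under vehicle. Shared light responses and baseline shifts then subtract out. Free-swimming larvae will vary in position and orientation, but movement over thirty seconds tends to average their exposure, and both swirling groups meet the same flow. The non-sedating dose makes general suppression an unlikely explanation, while atlas registration and blinding protect the regional comparison.

Sixty larvae give us about fifteen in each of four groups. The standard error of the difference between the two increases is then about half the standard deviation among larvae, so we can reliably detect a reduction of about one and a half standard deviations. A subtle effect could remain unresolved, but that is reasonable sensitivity for asking whether one candidate substantially blunts the response.

The design matches the question, and we can be reasonably sure it will support a decision about this compound at this dose. Let us use the confocal time as planned.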